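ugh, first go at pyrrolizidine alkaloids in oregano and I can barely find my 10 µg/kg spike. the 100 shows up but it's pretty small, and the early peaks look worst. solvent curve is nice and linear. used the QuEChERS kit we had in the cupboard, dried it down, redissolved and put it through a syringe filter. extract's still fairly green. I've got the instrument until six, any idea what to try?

My best bet is ion suppression from the oregano, possibly with poor QuEChERS recovery of the polar N-oxides. Before six:

1. Spike finished blank extract and compare it with a matching solvent standard. A low response means suppression, so try five- and tenfold dilutions.
2. Compare your 100 µg/kg extract with blank spiked afterward at the equivalent level. A shortfall means preparation losses. Check filtered against centrifuged extract too.
3. If early peaks are broad or split, redissolve in 5 to 10% methanol or inject less.

Next time, extract 2 g twice with 20 mL of 0.05 M sulfuric acid. Clean up on mixed-mode strong cation exchange, washing with water and methanol and eluting with ammoniated methanol, then evaporate and redissolve. That tackles both problems, though you'll still want matrix-matched calibration.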